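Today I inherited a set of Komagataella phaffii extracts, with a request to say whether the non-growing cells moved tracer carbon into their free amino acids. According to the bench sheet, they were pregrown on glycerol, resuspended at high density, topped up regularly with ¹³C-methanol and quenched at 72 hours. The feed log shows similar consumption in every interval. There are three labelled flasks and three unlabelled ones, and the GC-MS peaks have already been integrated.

Does the three-day harvest matter? It would if resting cells had only formate to live on. Formate yields one NADH, and such cells probably starve, letting unlabelled biomass carbon dilute pools that were labelled earlier. In that case I would want a sample near 24 hours. These cells had methanol, which yields up to twice the NADH and can sustain rising label over three days, and they consumed it steadily to the end. I will use the harvest as it stands.

I will correct the areas for natural isotopes other than each metabolite's own carbons, then express each isotopologue as a fraction of their sum. Fragments stay in only if their controls are within 5% of the theoretical distribution. My measure is how far the unlabelled fraction, M+0, lies below the controls, and it must exceed both the measured control error and the variation between flasks. I will also check fragments lacking the carboxyl carbon, since refixed CO₂ can label that position. Then I can report which amino acids took up tracer.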